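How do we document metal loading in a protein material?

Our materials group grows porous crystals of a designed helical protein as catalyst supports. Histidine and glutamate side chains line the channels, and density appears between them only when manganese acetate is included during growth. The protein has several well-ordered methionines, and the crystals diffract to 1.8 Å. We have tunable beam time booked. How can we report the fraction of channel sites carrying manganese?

Accepted answer: Measure the manganese and zinc contributions separately, even though you never added zinc. Your ligands generally prefer it, and ordinary chemicals, vessels and purified protein can supply it. Density that depends on manganese acetate may therefore be largely zinc. Refining it all as Mn would inflate your loading, and a Mn-edge test would look reassuring, since an equal mixture still jumps about threefold.

1. Excite loaded and unloaded crystals at about 12 keV and list the metals in their emission spectra. This cannot distinguish channel sites from pore liquid.
2. Scan the edges of zinc and everything else on that list. Keeping the dose low, collect anomalous data from one crystal at 6.50, 6.60, 9.60 and 9.70 keV. Add a pair for each further metal, such as 7.07 and 7.17 keV for Fe. If time runs short, protect the zinc pair.
3. Produce anomalous difference maps with shared phases and resolution limits.
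4. Use your methionine sulfurs as an internal standard, since σ units change with noise. Calculate A = f″(S) × site peak / mean sulfur peak, with f″(S) = 0.8 for the Mn pair and 0.4 for the Zn pair.
5. Subtract A below each edge from A above it and divide by 3.4 electrons, the approximate step in either metal's f″. This gives that metal's occupancy. Subtraction matters because manganese contributes about 2.1 electrons on both sides of the zinc edge.

Report mixed loading if both steps are present, and round generously, because sulfur signals are weak and B-factors vary. Claim manganese alone only when adequate data show no other steps. Until then, the assignment is provisional.

For a control, grow the same lattice with 1 mM manganese salt and 10 µM ZnCl₂, and check that zinc's share of the signal grows. Millimolar zinc may cause precipitation. How common such intrusion is remains unknown, and these measurements will not trace it to a source.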